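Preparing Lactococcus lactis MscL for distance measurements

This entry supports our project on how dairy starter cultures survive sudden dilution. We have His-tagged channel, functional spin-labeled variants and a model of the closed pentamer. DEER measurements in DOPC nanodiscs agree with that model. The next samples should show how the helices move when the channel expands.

1. Make DSPC the first candidate. Short lipids seem the natural match for a flattening channel, but bulk thickness can mislead in discs. E. coli MscL expands in DSPC while remaining closed in DMPC and DOPC.
2. Prepare DOPC discs alongside it, because transfer to other homologs is unestablished.
3. Solubilize the lipid in 20 mM cholate with 0.05% DDM, and combine channel, untagged MSP1D1 and lipid near 1:1:80. Check that several lipid rings will fit.
4. Leave for 40 minutes at room temperature. Resist warming toward DSPC's 55 °C transition or adding lipid. Sparse filling may create the tension, although this is unproven.
5. Remove detergent with adsorbent beads overnight at 4 °C, then use nickel affinity to discard empty discs.
6. Record DEER at reduced pump efficiency to limit multispin artifacts. Expect two distances per state.
7. Scale the measured distribution P and simulated closed distribution Q to unit sum. Compute Σ√(PQ) and Σ|F_P − F_Q|Δr, using cumulative distributions F and bin width Δr. A repeatable fall in the first and rise in the second, relative to DOPC, justifies imaging.
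8. Confirm by hydrogen-deuterium exchange, since expansion should increase uptake at the pore entrance. It does not establish full opening.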